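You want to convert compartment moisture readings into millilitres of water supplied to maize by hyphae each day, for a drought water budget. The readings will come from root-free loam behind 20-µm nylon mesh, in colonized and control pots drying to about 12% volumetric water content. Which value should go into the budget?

First dry replicate fungus-free loam cores with and without mesh at similar evaporation rates, with tensiometers 1.25 cm above and below mid-height. A larger potential difference with mesh reveals a barrier. Mesh restricts flow in drying loam despite close packing, so subtracting controls may credit hyphae with water that undivided soil would deliver anyway.

Convert the lower readings through the retention curve into both predicted compartment water contents at each treatment's pot moisture. Controls should match the mesh prediction. If there is a barrier, report volumes against both baselines, and do not budget the entire treatment difference as hyphal supply.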